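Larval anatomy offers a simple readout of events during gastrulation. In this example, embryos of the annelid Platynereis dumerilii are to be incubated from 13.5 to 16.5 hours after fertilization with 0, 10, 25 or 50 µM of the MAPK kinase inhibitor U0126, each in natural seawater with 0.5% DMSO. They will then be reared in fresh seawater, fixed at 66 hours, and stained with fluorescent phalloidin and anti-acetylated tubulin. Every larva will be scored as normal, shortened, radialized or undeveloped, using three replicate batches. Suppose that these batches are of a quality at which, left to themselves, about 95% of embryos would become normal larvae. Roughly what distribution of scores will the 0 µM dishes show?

Let's write down what the 0 µM embryos actually receive: three hours in seawater with 0.5% DMSO, a transfer, and about two days in fresh seawater. For their scores to depart from the batch baseline, the solvent or the scoring would have to add abnormalities.

We inherit this vehicle from work on cultured cells and embryos such as fish, frogs and sea urchins. It relies on DMSO crossing membranes readily, washing out quickly and being too dilute to disturb division or cell movement. Does Platynereis fit? We have about 70 mM DMSO against roughly 1,000 mOsm seawater, so the osmotic step is small and fades as the solvent equilibrates. The embryo has jelly and an envelope, but it is under 0.2 mm across, and water-miscible DMSO will not accumulate in its lipid droplets. Gastrulation is a sensitive period, yet shortening or radializing a larva takes a substantial disturbance of cell movements or fates. We would generally expect that from DMSO at a few percent or with prolonged exposure, and we have a brief pulse at half a percent.

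The scoring also assumes that normal larvae are old enough to look elongated and bilateral. At the usual rearing temperature of about 18 °C, a 66-hour larva has three chaetal segments, paired muscles, ciliary bands and a ventral nerve cord, and these stains show that organization well. A slight handling delay would not make it look radialized, and it would take many hours of delay to make it convincingly short.

So we expect the 0 µM dishes to stay close to the untreated baseline, with roughly 90–95% normal larvae. The remaining few percent will probably be mostly undeveloped, with occasional shortened larvae and few or no radialized ones. These dishes are the appropriate baseline for the U0126 series.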